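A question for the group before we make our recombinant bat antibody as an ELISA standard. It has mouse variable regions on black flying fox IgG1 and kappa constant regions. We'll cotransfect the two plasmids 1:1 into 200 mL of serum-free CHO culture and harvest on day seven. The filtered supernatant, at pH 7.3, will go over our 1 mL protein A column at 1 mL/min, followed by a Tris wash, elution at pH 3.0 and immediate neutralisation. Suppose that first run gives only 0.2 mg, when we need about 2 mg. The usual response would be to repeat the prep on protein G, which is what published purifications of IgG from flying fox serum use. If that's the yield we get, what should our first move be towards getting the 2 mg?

Your 0.2 mg would be 1 mg per litre recovered, which could mean either that the cells made little or that the column missed most of it. Protein G only helps with the second. Its use on flying fox serum makes weak protein A binding plausible, but doesn't tell us how this one subclass behaves or how much your cells secreted. A chimeric antibody from an unoptimised transient transfection could easily express at that level.

Could the run conditions explain it? A 1 mL column typically holds tens of milligrams, so it isn't overloaded, and pH 7.3 with a one-minute residence time is ordinary, although unforgiving for a weak binder. Serum-free medium brings no bovine IgG to compete or inflate the yield. The Tris wash could strip weakly held antibody, but it would then be in that fraction. Elution at pH 3.0 normally works, and immediate neutralisation limits acid damage. Some CHO media contain anti-clumping agents that inhibit transfection, but I don't know that yours does, and that would simply show up as low expression.

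I also wouldn't take the 0.2 mg as proof that the bat Fc binds well, because some mouse heavy chain variable regions bind protein A themselves. So the yield can't separate the two explanations, while the liquid you would normally discard can. If capture failed, your missing antibody should still be in it.

I'm confident the first move is to measure where the antibody went before repeating anything. Keep some starting supernatant and all the flow-through and wash, then run dilution series on antigen-coated ELISA plates with an anti-bat IgG detector, using your eluate as the reference and accounting for volumes. If milligrams passed through, recover them from those fractions on protein G. If the starting supernatant held only about 0.2 mg, keep protein A and improve expression or scale up.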